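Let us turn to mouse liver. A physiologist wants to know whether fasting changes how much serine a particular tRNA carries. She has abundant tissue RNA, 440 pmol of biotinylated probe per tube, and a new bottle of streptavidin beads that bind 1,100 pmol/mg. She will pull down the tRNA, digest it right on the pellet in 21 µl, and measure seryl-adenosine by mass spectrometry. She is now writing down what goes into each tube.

Her key number is half a milligram of beads: 1.25 times the probe, divided by capacity. Why not a whole milligram, for insurance? Because product must also get out of the pellet. In that little drop, doubling the beads catches hardly anything extra and can lose most of the signal. If she needs taller peaks, she should spend liver RNA.

The evidence here is slim, so she should compare a quarter, a half and one milligram in triplicate on pooled RNA. The smallest giving nearly full signal becomes her amount for every mouse.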